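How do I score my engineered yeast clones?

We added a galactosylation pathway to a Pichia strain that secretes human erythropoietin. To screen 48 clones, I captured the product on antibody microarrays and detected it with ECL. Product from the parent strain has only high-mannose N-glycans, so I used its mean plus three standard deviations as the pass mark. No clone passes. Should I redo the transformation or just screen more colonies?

Best answer: Do neither until you have compared the parent's product with buffer-only spots. Galactose lectins such as ECL, GSL-1 and EEL sometimes bind yeast glycoproteins that show only high-mannose glycans. With ECL and GSL-1, that signal can beat a truly galactosylated version, so a successful clone might even look dimmer than its parent. This isn't well established, and results vary between labs, which is why you should look at your own slides.

Then rescreen with each product as its own control. Split it between β1-4-galactosidase and a mock digest, confirm removal by another method, and check equal capture with an antibody probe. Use dilutions below saturation. Your pass mark becomes the mean plus three standard deviations of replicate digested wells, and a hit must both exceed it and drop on digestion.

If digested wells stay bright, investigate before using them. Microvirin will reveal high-mannose glycans, and loss of ECL signal after Endo H implicates high-mannose or hybrid glycans. Lactose competition won't settle it, because it doesn't identify the bound glycan.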